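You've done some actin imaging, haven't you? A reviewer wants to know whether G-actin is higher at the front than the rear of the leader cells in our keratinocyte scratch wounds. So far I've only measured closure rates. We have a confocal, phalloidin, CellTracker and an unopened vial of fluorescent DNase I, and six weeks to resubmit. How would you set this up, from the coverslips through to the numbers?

I haven't worked at a bench, but I'd stain with DNase I and divide by CellTracker, which corrects for the front being thinner than the rear. Check that your three dyes occupy separate channels and that the CellTracker is fixable.

1. Grow monolayers on #1.5 coverslips with your usual coating. Allow one week for a pilot, then three for three or four independent experiments, each with duplicate coverslips.
2. Load 5 µM CellTracker for 30 minutes without serum, recover for 30 minutes, and scratch.
3. Once leaders have clear lamellipodia, typically at 4 to 6 hours, fix in warm 4% methanol-free formaldehyde for 15 minutes. Avoid methanol, which disrupts probe binding.
4. Permeabilize in 0.1% Triton for 3 minutes, timed exactly because monomer can wash out. Block in 1% BSA, then stain with 0.3 µM DNase I (about 9 µg/mL) and phalloidin for 20 minutes. Wash and use a nonhardening mountant.
5. Include unstained and single-dye controls, plus jasplakinolide (try 500 nM for 30 minutes), which should lower DNase I staining. It competes with phalloidin, so ignore that channel there.
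6. DNase I also labels filament pointed ends and mitochondria, so wash monomer out of a live sister coverslip before fixing. Use 3 minutes in 1% Triton, 100 mM PIPES (pH 6.9), 5 mM EGTA, 5 mM MgCl2, 4% PEG 35,000 and 10 µM each of phalloidin and taxol, then rinse.
7. Choose about 20 leaders per experiment without viewing DNase I. Collect stacks at 60x or 63x with 0.3 µm steps, constant settings and no saturation.
8. In Fiji, subtract background and sum the slices. Use phalloidin to draw 3 µm bands at the front and rear, avoiding overlapping followers and the nucleus, since DNase I also binds DNA.
9. Calculate DNase I over CellTracker for each band, then divide front by rear. Average the log ratios within each experiment, test those means against zero, and report the fold difference with its confidence interval. Also report extracted over unextracted DNase I per band. A higher fraction in front could mimic enrichment, while one at the rear could hide it.

If CellTracker is too dim at the edge, try 10 µM, then sparse cytoplasmic fluorescent protein expression, which also clarifies rear boundaries. Describe the result as relative G-actin staining, since it doesn't measure how much monomer is free to polymerize.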